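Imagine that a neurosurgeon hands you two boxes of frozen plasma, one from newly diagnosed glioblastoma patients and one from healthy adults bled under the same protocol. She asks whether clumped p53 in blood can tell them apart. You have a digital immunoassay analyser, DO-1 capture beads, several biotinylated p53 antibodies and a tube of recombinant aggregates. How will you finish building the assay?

Most of you would detect with DO-1 too, since monomers cannot bind it twice, and the recombinant tube would reward you with a strong signal. But healthy p53 comes in twos and fours, which is probably why that pair lights up both boxes.

So also try PAb240, whose target stays hidden until the protein unfolds. Take ten or more samples from each box and measure them both ways. Keep the detector that puts healthy people near blank and patients above them. Expect the fainter one, PAb240, to win. Let real plasma make the choice.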